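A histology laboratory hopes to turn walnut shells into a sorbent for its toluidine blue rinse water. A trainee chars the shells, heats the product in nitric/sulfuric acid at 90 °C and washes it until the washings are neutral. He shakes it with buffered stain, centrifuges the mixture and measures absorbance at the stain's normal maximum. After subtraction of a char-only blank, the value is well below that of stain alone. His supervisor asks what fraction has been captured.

A quick calculation could count stain that is still dissolved as stain captured by the solid.

**Question 1. Why might the absorbance fall without equivalent removal?**

Severely oxidized char can give off brown fragments even after extensive washing. These appear to bind dye in solution and can move its band about 35 nm to longer wavelengths. The original wavelength then lies on the band's flank. For an idealized band 80–100 nm wide at half height, that alone would lower the reading by roughly a third. The blank contains no stain, so it cannot account for this interaction.

**Question 2. What should the trainee do before calculating?**

He should first shake char in dye-free buffer at the same dose, pH and contact time, then centrifuge it. Brown liquid is a warning. Next comes the decisive step, which is to record complete spectra of this leachate, the test supernatant and the stain-only control. With the leachate spectrum subtracted, the test band should agree with the control in position and shape, within the scatter of replicates.

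He can also add known stain concentrations to solid-free leachate and compare the corrected spectra with standards in buffer. A difference shows interference with no solid present. This last check rests on reasoning and is not an established test. Evidence across feedstocks is thin, so he needs his own spectra for each material, dye and pH.

**Question 3. What can he tell his supervisor?**

If shape and response are preserved, the percentage captured is 100 × (C0 − Cf)/C0, where C0 is the control concentration and Cf is the residual concentration. If the band is displaced, he should describe the leaching and shift, say that this assay cannot quantify capture, and keep the char out of any ranking. Reading the displaced peak is unsafe because free and bound stain may absorb differently. A figure would require separately validated chromatography with spike recovery or extraction from the solid. He could also remake the char more gently, perhaps with peroxide/sulfuric acid, and repeat the checks.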